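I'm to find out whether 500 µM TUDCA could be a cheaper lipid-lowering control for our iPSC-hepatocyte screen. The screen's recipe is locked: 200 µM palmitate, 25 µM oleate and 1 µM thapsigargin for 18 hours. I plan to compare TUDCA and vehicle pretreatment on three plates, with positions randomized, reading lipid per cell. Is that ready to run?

Edge effects shouldn't favour either group, since positions are randomized. What gives me pause is seeking protection under a very strong stimulus. When much of a signal arises without the targeted pathway, a working inhibitor can look idle. Indeed, 200 µM palmitate can erase the TUDCA rescue seen at 0–50 µM, perhaps partly by overwhelming the chaperone. To ask whether ER stress contributes, I'd need a palmitate series with matched fatty-acid-only wells.

But masking misleads only if I draw a conclusion about mechanism. My question is whether TUDCA lowers lipid in this locked recipe. A control whose effect is hidden is as useless to the screen as one with no effect, and success at a lighter load wouldn't change that.

I'll run the three plates as written. If lipid doesn't fall, as I expect, I'll report that TUDCA is unsuitable as this screen's control.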